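A reverse transcriptase reaching the end of its template may jump to an intended acceptor or to another copy of the original. Both jumps can give products of about the same length, so the gel band overstates use of the acceptor. Sequencing reveals the true share.

Similarly, DNA molecules that resume replication beyond a lesion can be isolated because their gaps resist restriction enzymes. Some other daughters survive too, for reasons still unknown, and swell the same band. The mechanisms differ, but both assays count everything that meets an insufficient test.

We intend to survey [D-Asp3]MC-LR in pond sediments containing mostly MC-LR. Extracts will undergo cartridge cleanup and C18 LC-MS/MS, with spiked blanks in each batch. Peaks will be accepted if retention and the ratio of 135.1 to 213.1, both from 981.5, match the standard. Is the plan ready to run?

These acceptance rules also rest on shareable properties, so whatever else meets them will raise the result. The counterparts of the stray DNA products are isomers lacking an Adda backbone methyl, which can accompany MC-LR, coelute with the analyte and give both fragments. Whether these sediments contain enough to matter needs testing, and spiked blanks cannot tell us. Before starting, add measurements that locate the missing methyl.

1. Quantify on 981.5 → 539.3 and qualify on 375.2, establishing quantitation limits for these weaker ions.
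2. Confirm separation from [Dha7]MC-LR, which shares the quantifier and elutes near MC-LR.
3. Monitor 553.3, 361.2 and 585.3 for coincident peaks under the analyte.
4. Calculate concentrations from 539.3, 375.2 and 135.1 in real extracts. The first two should agree, and an excess from the third suggests hidden isomers.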